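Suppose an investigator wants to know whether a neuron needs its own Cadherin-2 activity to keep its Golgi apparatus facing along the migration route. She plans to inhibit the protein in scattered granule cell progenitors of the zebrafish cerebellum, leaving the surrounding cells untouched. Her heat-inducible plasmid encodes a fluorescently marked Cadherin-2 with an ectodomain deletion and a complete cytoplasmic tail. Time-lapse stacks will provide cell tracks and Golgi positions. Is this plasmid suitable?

The choice of a cadherin construct follows from its purpose. When strongly expressed, Cadherin-2 with a deleted ectodomain and an intact tail acts as a dominant negative. Granule cell progenitors remain polarized but fail to join migrating chains. This ruins an experiment meant to show cadherin during normal migration. For that purpose, one removes EC2–EC4 and also exchanges the tail for a fluorescent protein, producing a reporter that bright cells tolerate.

Here, however, the investigator intends to inhibit Cadherin-2. Interference is her treatment, and the plasmid supplies it. The doubly deleted reporter would let the cells travel with their neighbors and leave her with no perturbation to study. The ordinary dominant-negative procedure therefore applies.

First, inject the plasmid so that it is inherited mosaically, and use independent markers to show the Golgi and outlines of both expressing and non-expressing cells. Injected mRNA is a poor substitute, because overexpressing this protein that way severely deforms the hindbrain.

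Second, apply the heat shock around the onset of migration, so that earlier development proceeds before induction. Treat siblings carrying only the fluorescent marker in the same way.

Third, choose fields in which strongly expressing cells lie among non-expressing ones, and film both together.

Fourth, confirm the disruption by scoring departure, entry into chains and direction. An elongated cell moving at an ordinary speed has not necessarily escaped inhibition. Granule cells that lose Cadherin-2 around migration onset retain both features while wandering individually.

Finally, measure the angle between each cell's nucleus-to-Golgi axis and the local migration route over time. Compare expressing cells with their neighbors and with the marker-only controls. The construct's fluorescence serves to identify treated cells and should not be read as a map of native cadherin.

The investigator should use the plasmid as it stands, with its tail intact.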